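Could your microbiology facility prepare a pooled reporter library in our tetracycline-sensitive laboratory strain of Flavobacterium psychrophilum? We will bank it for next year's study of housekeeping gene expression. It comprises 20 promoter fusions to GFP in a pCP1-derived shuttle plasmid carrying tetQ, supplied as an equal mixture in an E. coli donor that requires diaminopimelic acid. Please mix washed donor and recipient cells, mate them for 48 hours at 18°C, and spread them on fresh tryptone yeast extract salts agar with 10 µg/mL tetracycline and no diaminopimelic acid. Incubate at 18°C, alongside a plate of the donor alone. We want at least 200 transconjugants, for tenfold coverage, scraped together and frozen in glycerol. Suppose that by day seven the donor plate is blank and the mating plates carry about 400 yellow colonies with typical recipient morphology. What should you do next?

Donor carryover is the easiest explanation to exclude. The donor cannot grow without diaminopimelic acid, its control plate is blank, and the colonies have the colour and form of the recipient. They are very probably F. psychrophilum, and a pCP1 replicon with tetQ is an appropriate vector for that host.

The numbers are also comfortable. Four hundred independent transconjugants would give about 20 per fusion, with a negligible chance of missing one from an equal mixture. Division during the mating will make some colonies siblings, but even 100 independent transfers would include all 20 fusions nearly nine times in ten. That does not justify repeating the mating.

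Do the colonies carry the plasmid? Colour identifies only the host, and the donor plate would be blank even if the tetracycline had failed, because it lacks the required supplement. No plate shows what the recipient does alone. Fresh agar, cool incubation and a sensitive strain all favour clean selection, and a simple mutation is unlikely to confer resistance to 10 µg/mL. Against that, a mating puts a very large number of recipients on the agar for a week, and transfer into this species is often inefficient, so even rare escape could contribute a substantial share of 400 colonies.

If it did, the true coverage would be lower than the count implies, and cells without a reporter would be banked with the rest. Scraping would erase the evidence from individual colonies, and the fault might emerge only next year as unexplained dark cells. The design alone cannot say how likely this is, but experiments with the organism, though few so far, have found tetracycline selection much leakier than it ought to be. A mating with no plasmid at all can produce hundreds of recipient colonies in six or seven days. That behaviour is unexplained and may not extend to every strain, yet it fits these plates well enough that the colonies should be treated as background until verified.

The facility should withhold the bank, restreak about 20 random colonies beside the parent strain, and confirm the plasmid by extraction from the regrowth. It should also run a matched mating with a plasmid-free donor for the full seven days. The usable count is 400 multiplied by the confirmed fraction, so clearly more than half must be positive to support the target.

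If few carry the plasmid, or the control gives a similar crop, the library should be remade with the gentamicin marker aac(6′)-aph(2″) in place of the tetQ coding sequence. Colonies can then be collected on 10 µg/mL gentamicin at three to five days, while the control is blank. Only a verified pool should be stored for next year's study.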